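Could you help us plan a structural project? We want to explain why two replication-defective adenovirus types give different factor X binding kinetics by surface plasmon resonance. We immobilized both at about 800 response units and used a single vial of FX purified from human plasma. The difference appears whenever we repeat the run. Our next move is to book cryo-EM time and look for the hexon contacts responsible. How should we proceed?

Most people would start mapping contacts, trusting that one vial controls for reagent quality. However, plasma FX can carry active factor Xa, which disturbs binding measurements on certain types only. Repetition would reproduce that artifact, so establish the difference before booking.

First, incubate the FX for both vectors with the covalent Xa inhibitor GGACK at 125 µM for 30 minutes on ice. Remove excess inhibitor by dialysis at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Dialyze the vectors separately to match.

Next, remeasure the FX concentration and check that it leaves a chromogenic Xa substrate uncleaved. Repeat your titrations on newly immobilized particles, since capsid cleavage, the suspected mechanism, would be irreversible. Accept KD = koff/kon only from good global 1:1 fits.

Evidence for this artifact is anecdotal, so include mock-treated FX on its own fresh surfaces to see its effect. If the difference survives inhibition, pursue the structures, with hexon-specific controls before crediting hexon.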